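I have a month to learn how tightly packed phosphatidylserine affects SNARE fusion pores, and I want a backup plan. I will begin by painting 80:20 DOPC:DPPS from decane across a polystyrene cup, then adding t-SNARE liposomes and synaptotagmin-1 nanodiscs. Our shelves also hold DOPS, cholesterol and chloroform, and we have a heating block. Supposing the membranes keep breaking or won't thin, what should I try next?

Notice that the property you are investigating also governs how the material handles. Molecules that pack tightly together often resist dissolving, so changing the recipe until it behaves can quietly remove the subject of the study. It is safer to change how the material is delivered.

In your case, DPPS will not dissolve adequately in decane, and neither heat nor chloroform premixing is a dependable cure. DOPS would give you membranes, but without the saturated packing. Cholesterol is no innocent additive either, since about 25% abolishes the barrier that DPPS poses to protein insertion. Either change could persuade you that packing is unimportant.

I would make the backup your first attempt, because even a painted membrane that holds may be deficient in DPPS. Suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL of pure water. Mix 5 µL with 1 µL of t-SNARE liposomes, pipette it onto the aperture, and dry the cup on its side under vacuum for 60 minutes. Mount it straight away and fill it with 25 mM HEPES, 10 mM KCl, pH 7.4. Press firmly on top to unplug the hole, then fill cis with the same buffer at 100 mM KCl. Reseal with a fine brush dipped in plain decane, and confirm thinning by capacitance.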